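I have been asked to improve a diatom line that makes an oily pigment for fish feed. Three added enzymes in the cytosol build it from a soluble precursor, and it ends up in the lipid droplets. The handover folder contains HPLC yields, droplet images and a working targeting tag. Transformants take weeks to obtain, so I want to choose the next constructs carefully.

The standard move would be to tag all three, but they may crowd one another off the droplets and yield much less than one alone. I'll make single fusions first, leading with whichever enzyme handles the greasiest substrate. If I can get oriented anchors, I'll point that enzyme toward the oil in one line and toward the cytosol in another. Only winners get paired. Reports on the cost of co-anchoring conflict, and diatoms may differ from yeast, so I'll check every pair directly against my strongest single fusion.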